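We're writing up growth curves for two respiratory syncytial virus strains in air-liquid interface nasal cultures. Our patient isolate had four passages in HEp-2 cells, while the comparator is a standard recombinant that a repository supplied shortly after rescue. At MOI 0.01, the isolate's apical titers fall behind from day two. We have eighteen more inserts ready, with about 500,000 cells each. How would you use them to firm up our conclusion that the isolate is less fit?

Curves like yours can come from a slower strain, or from a normal strain whose stock gathered defective interfering particles during passage. These go uncounted in titration, yet compete with complete virus and stimulate interferon. An MOI of 0.01 does not reliably dilute their effect away, so repeating it could simply reproduce an artifact.

1. Give each virus to three inserts apiece at 500, 5,000 and 50,000 infectious units, corresponding to MOIs of 0.001, 0.01 and 0.1. Commit to the lowest as your main test.
2. Verify that every low-dose insert takes. Otherwise, triple that dose for both viruses in a new run.
3. Use a repeated-measures model of log titers to ask whether the strain gap depends on dose. Extra inoculum should bring an earlier peak, so be wary of a lower one.

Keep your conclusion if the isolate lags at every dose before leveling off. If it catches up at 0.001, the stock is the likely cause. That dose has limited evidence behind it and may not transfer to your virus, so assay defective genomes and retest an independent stock at 0.001 and 0.1.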